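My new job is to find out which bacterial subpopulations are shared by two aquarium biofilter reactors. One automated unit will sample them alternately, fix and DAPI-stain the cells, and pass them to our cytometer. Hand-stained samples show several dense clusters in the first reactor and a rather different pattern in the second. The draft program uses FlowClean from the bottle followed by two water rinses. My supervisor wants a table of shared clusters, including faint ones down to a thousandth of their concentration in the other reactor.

That cutoff worries me first. Each sample follows one from the other reactor through the same plumbing, and even a suitable wash leaves about 1–4% carryover. A cluster at a million cells per mL could contribute 10,000 to 40,000 per mL to the next reading. A 0.1% cutoff would call it shared.

Undiluted cleaner will not rescue this, since it clears cells hardly better than water. Worse, both neat and 10% FlowClean can change DAPI fingerprints after two rinses, probably because traces of protease and detergent act during incubation. I might then assign cells to the wrong clusters.

I will change the wash to 1%, using 10 mL FlowClean and 990 mL ultrapure water. After each measurement it must reach the syringe and every port, chamber and tube the sample touches, including the line to the cytometer. Two ultrapure water rinses will follow along that route.

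This recipe has little evidence behind it for sticky reactor material, so I need to validate it. I will start three to four hours early to let counts settle and follow stability with a pre-fixed reference, since live cells drift in buffer. Rising counts with falling forward scatter could simply mean that stirring is breaking up fixed clumps.

Next I will run about ten sample and water pairs per reactor, at working density and with full staining, testing isolates separately if we have any. Percent carryover is 100 times the blank's cell concentration divided by that of the sample before it. I will also compare DAPI versus forward-scatter plots with manual preparations and water-only washes, because a clean blank cannot show that cells are unharmed. I want the weakest wash that approaches minimum carryover while keeping patterns within replicate variation. Normal maintenance cleaning continues.

In the table, anything at only a few percent of its preceding concentration will be marked unresolved until I can confirm it in a separately collected, hand-stained sample.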